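Dear student,

A pull-down is meant to tell you whether two proteins bind, by capturing one and seeing whether the other comes along. When they touch at two sites, however, a mutation can destroy one contact while the other still brings the partner down. The damage goes unseen.

Something similar troubles people who time protein export from a cell's Golgi. With a sorting factor disabled, cargo spills out through tubules, and export can look nearly normal until those are blocked too. The mechanisms differ, but each result survives because something else props it up.

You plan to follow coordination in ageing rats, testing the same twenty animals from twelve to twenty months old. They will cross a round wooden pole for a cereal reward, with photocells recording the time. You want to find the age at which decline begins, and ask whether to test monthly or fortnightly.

Either schedule depends on your measure changing when the ability does, and compensation can break that link. Upright walking is your vulnerable contact, or your sorting pathway. Gripping the pole and hauling along would be the spare contact, or the tubules. If hauling is quick enough, you will date the decline too late, however often you test. Mildly impaired mice can crawl about as fast as others walk, but labs don't all agree, and in rats I can only suspect it.

You needn't block the alternative as the cell biologists do, because a camera will reveal it. Before fixing the calendar, pilot four diameters scaled for rats, from easy to difficult, including some old animals. Film three trials on each, classify them blind to age as walk, crawl or fail, and compare crawled with walked times on the same pole. Retain the range, since early trouble may show only on intermediate poles or the slimmest. Then, at every session, analyse each rat's walking success before its times and slips.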